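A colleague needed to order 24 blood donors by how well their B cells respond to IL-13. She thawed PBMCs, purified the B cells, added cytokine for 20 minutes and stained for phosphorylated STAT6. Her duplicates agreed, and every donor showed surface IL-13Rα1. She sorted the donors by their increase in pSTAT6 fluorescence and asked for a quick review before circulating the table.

The staining is sound, but some donors near the top may be poor functional responders. People express different amounts of IL-13Rα1-LOR1a, a truncated receptor that supports STAT6 phosphorylation while opposing the gene induction driven by the full-length form. Her surface stain detects both, and good duplicates cannot remove this bias.

She should rebuild the table around next-day CD23 induction. From new vials, she should isolate B cells by negative selection and culture them with and without 20 ng/mL IL-13. At about 24 hours, she should stain for viability, CD19 and CD23. Each donor's score is the percentage of live B cells positive for CD23 with cytokine, minus the percentage in the parallel untreated well. Freshly isolated cells make a poor baseline because their CD23 varies widely and drops in culture.

A separate 30-minute pSTAT6 aliquot belongs in a secondary column, where a strong signal with little CD23 induction suggests a downstream defect. Donor evidence for this mismatch is limited, so she should plot the two readouts against each other and retest the extremes from another vial.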